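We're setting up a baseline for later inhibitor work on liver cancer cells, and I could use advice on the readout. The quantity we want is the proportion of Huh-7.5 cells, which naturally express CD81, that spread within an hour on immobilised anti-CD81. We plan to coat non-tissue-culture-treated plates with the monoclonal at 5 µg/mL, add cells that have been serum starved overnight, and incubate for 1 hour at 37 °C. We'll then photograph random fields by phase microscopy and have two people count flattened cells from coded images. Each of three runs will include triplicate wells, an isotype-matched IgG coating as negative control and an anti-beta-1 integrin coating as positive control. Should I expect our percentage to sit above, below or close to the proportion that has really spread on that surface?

The measured percentage depends on which cells enter the denominator and which are scored as flat. If loose, round cells were washed away before imaging, spread cells would be over-represented, potentially by a lot. The plan includes no wash, however, and cells settle well within an hour, so random fields should capture both kinds. Phase microscopy readily separates bright, round cells from darker, flattened ones. Partly spread cells leave some ambiguity, but with two readers and coded images this is likely to amount to a few percentage points, roughly, with no strong direction.

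Another concern is that an antibody against any abundant surface protein might flatten cells simply by tethering them. An isotype control does not exclude this, because it does not bind the cells. Passive adhesion, though, generally produces a limited contact patch, whereas broad spreading requires actin remodelling. More importantly, the quantity wanted is the proportion that spreads on this surface. A cell that spreads partly because it is tethered has still spread, so even a large tethering contribution would alter the explanation without biasing the count. A binding antibody against an unrelated surface protein would only be needed for a later claim of CD81 specificity.

The percentage should therefore sit close to the proportion that has really spread on anti-CD81 at one hour. With a fixed definition of flattening, all cells in each field counted and prompt imaging without rinsing, it is a suitable baseline for the inhibitor work.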